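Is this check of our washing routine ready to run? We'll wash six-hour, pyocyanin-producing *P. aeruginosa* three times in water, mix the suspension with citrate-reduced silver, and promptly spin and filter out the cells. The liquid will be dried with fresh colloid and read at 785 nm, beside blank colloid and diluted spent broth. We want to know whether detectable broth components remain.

Drying a sample that has been washed can confuse such a test, because damaged cells may add material of their own. That is probably how pyocyanin comes to dominate some six-hour cell spectra, even when blue-green 24-hour cultures of the same strain show almost none. It could easily pass for poor washing.

However, the cells have to be present while the drop dries. Yours will already be gone, and brief mixing with the colloid appears to release little or nothing. Go ahead, but also read the filtered final wash, since the first colloid could take traces of broth with it when it is spun out. Read bands that match the spent broth and are absent from the blank as carry-over, and a blank-like spectrum as no detectable carry-over.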